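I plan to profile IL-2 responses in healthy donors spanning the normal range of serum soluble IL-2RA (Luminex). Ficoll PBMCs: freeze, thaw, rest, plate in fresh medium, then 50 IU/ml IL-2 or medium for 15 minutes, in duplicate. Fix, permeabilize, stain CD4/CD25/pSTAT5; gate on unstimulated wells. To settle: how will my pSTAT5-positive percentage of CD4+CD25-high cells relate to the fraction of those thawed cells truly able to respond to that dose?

Let's follow the IL-2 and ask what could keep a capable cell from scoring positive. Soluble IL-2RA binds IL-2, so we might worry that donors with more of it would see a smaller dose. But Ficoll separation, washing and fresh medium leave the serum behind. The soluble receptor also binds weakly, with a dissociation constant of roughly 10 to 30 nanomolar, while normal serum holds only tens of picomolar. Even undiluted, it would capture under about one percent of our IL-2, and shedding during the assay would not close that gap.

Next we ask whether the dose and timing give a signal we can separate from background. Our 50 IU/ml is roughly 200 picomolar, depending on the preparation, against about 10 picomolar for the high-affinity receptor on these cells. STAT5 phosphorylation develops within minutes and is near its plateau by 15, so responders should shift well clear of the unstimulated gate. Resting lets earlier phosphorylation fade, and prompt fixation preserves the new signal.

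Finally, could we be selecting different cells after stimulation? Permeabilization can weaken some CD25 epitopes, and bound IL-2 or receptor internalization could dim the stain. To matter, this would have to move a sizeable share of responders out of the CD25-high gate. With a compatible clone and only 15 minutes of exposure, that is unlikely, particularly as CD25 is in large excess over the signalling chains. Similar CD25-high frequencies in our paired wells will confirm it. Any loss during freezing is already included, because our question concerns the thawed cells.

So we expect the pSTAT5-positive percentage to track the true responsive fraction closely, probably within a few points, allowing for the small background admitted by the gate and a few weak responders below it. Serum soluble IL-2RA should not distort that measurement across the normal range.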